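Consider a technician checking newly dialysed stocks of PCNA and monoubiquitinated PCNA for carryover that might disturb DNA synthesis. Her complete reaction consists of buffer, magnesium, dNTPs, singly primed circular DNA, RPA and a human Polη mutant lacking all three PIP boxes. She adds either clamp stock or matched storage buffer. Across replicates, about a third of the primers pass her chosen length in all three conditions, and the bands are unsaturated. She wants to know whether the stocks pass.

The expected result depends on whether the clamp gets onto the DNA. When RFC and ATP load PCNA onto an RPA-coated primed circle, this mutant extends less than it does without PCNA, apparently because the primer end becomes harder to reach. Monoubiquitinated PCNA also inhibits it, since the ubiquitin-binding domain needs a PIP box to give stimulation. In such an assay, equal lanes would prompt a check of loading.

This reaction, however, contains no RFC, and a circle has no free duplex end from which a ring could slide on. The clamps remain in solution, so the ordinary expectation of unchanged extension applies.

The technician should divide the extended fraction with each stock by the fraction with storage buffer, then compare the ratios with the scatter among replicates. Both are about one. With roughly a third of the primers extended and the signal unsaturated, either a rise or a fall would have been visible. Both stocks therefore pass the carryover check at the amounts tested. Whether they can be loaded and stimulate synthesis is a separate question.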